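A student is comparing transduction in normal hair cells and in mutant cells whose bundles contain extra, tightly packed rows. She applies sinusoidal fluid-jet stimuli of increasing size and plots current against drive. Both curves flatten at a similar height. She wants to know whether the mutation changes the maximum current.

**1. Do matching plateaus establish matching maxima, and would a stronger jet settle the matter?**

No. Some mutant rows may barely move, so the curve can flatten while channels remain unrecruited. Stronger oscillation can split the bundle and destroy transduction. A larger mutant current could stay hidden at every drive.

**2. What should she record instead?**

She should keep a nondamaging amplitude and apply a burst, a sustained excitatory step, and a matching burst. Starting near a quarter of peak drive, she should raise the step until the second response stops increasing, provided the bundle stays cohesive. She then divides the second mean peak-to-peak current by the first to obtain R.

**3. What would R above one in mutants, but near one in controls, mean?**

It would suggest that sinusoids alone underestimated the mutant current, while flattened control peaks would support saturation there. She should compare the largest reproducible currents, without claiming complete recruitment or locating the channels. Because the method rests on little evidence, she should confirm that repeating the burst without a step gives no gain.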